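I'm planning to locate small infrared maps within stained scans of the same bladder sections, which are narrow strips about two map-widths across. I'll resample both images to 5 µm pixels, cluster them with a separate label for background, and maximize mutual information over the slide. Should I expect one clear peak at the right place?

Unequal resolution is the usual worry, but your resampling covers that. What I notice is that your candidates vary in an irrelevant trait, and any such trait that feeds a score can promote the wrong winner. Bacterial surfactant halos mislead this way: a wide one can come from a less active product, probably because it spreads farther through agar.

With narrow strips, your trait is glass content. Mutual information treats tissue over glass as agreement, separate label or not. Expect rival peaks along the edges, some of which may beat the true one and misplace your spectra.

Define background in both images, using raw absorbance for the infrared, and switch to restricted mutual information: MI + m·log(1−α) + b·log(1 + αm/b). The fractions m and b are background in exactly one image and in both, and the last term vanishes at b = 0. Try α = 0.25, which softly penalizes tissue–background matches while letting tissue labels pair as they will.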